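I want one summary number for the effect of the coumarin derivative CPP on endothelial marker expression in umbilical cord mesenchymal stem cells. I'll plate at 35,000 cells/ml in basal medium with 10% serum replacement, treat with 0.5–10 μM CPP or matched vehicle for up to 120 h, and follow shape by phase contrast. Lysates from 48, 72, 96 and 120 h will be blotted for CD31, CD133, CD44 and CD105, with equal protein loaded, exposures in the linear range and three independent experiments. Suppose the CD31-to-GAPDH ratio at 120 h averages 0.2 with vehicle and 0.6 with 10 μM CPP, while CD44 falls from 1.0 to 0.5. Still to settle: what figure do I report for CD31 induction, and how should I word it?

A blot read in its linear range gives signal proportional to the amount of protein. Dividing CD31 by GAPDH corrects for lane differences, and dividing treated by vehicle cancels the arbitrary units. Differentiation could shift GAPDH, but it would have to fall to a third to create this result by itself. With equal protein loaded, that would be obvious on the blot, and it would push the CD44 ratio up, whereas that ratio halves.

The figure to report is 0.6 divided by 0.2, a threefold induction. Calculate the fold change within each experiment against its own vehicle, and show the three values with their geometric mean and spread. Run any test on the log ratios. Keep CD44 as a separate supporting result, and present the other doses and times in the figure.

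Suggested wording is: "Treatment with 10 μM CPP for 120 h increased GAPDH-normalized CD31 protein to approximately three times the vehicle level (0.6 versus 0.2; three independent experiments), while CD44 fell by about 50%."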